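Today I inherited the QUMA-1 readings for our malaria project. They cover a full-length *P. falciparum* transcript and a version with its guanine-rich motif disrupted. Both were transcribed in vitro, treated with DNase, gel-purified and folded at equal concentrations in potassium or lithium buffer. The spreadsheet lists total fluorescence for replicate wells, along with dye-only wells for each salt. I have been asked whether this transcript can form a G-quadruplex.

My first step is to establish what the dye could have bound in these wells, because that decides whether I can assign the fluorescence to RNA. In fixed parasites I could not assume so. Despite the dye's preference for RNA in human cells, much of the parasite staining appears nuclear and is removed by DNase, and I would need parallel nuclease digestions to interpret it.

These samples, though, are in vitro transcripts whose template was digested before gel purification. No parasite genome was ever present. With no competing DNA, total well fluorescence is the right measurement, and I can use the spreadsheet as it stands.

I will subtract the matching dye-only blank, average the replicates and compare potassium with lithium for each transcript. Potassium supports quadruplex folding much better than lithium, so I am looking for a potassium-dependent increase in the wild type that weakens when the motif is disrupted. If I find it, I will report that the transcript can fold in vitro, leaving open how much folds in living parasites.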